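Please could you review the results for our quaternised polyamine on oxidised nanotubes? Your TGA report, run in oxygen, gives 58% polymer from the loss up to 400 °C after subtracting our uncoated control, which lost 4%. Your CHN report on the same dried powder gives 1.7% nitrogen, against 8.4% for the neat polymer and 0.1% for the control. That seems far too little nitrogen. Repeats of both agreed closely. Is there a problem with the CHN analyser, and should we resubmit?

The CHN result is probably right, and it is our TGA figure that I'd question, so please don't resubmit for CHN or quote the 58% as polymer. Your nitrogen values give (1.7 − 0.1)/(8.4 − 0.1), or about 19% polymer, which is the loading I'd report. A 58% loading would need about 4.9% nitrogen, and the neat polymer's result, if close to your expected value, argues against an analyser fault.

Our calculation assumed that coated tubes survive to 400 °C as well as bare ones do. In oxygen, they appear to burn along with this kind of coating, perhaps because heat from the polymer ignites them or because counterions or residual salts promote oxidation. Burnt nanotubes would then be counted as polymer. This can be perfectly repeatable, and subtracting the uncoated control cannot correct it.

We should first check the existing trace for an abrupt loss or a temperature overshoot, either of which would suggest ignition. As a cross-check, we can run the coated powder, control and neat polymer under nitrogen, using 2 to 3 mg at 10 °C/min to 600 °C, after a drying hold near 100 °C because quaternary salts absorb water. The loading is the coated sample's loss minus the control's, divided by the neat polymer's loss minus the control's, provided the polymer chars similarly on the tubes. If you kept the supernatant and washes, you can also subtract the polymer in them from the amount added.

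I'd expect roughly 20%. If it stays near 58%, the next step is CHN with a combustion aid, alongside an independent halide assay if that is your counterion.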